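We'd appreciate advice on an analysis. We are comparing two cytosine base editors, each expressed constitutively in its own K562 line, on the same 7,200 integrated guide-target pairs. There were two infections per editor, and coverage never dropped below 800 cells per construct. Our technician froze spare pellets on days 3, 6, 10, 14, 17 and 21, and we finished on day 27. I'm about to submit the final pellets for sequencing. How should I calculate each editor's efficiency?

Submit the spare pellets too, since days 10–17 will probably supply your best estimates. By day 27, the edited share of a culture may have shrunk and replicates may have moved apart. Permanent edits and good coverage do not protect you if less active cells multiply faster. An endpoint comparison could thus confuse editing ability with population change.

For each editor, use guides with 100 or more reads in all compared samples, and graph average C-to-T conversion at protospacer positions 4–8 against time. Work out correlations between days and, position by position, between infections. Look for an unbroken run of harvests where conversion is near its highest and both kinds of agreement are strong. The expected dates have narrow support, so let your curves decide. Late pellets belong in the run only if editing and agreement hold up.

Within each infection, add up edited reads across the run and divide by the summed totals for that guide and position. You still have just two replicates per editor. Check their correlation and mean squared difference, then merge. To correct for recombination, divide by each guide's correctly paired fraction, measured by sequencing guides with their targets in an early pellet.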